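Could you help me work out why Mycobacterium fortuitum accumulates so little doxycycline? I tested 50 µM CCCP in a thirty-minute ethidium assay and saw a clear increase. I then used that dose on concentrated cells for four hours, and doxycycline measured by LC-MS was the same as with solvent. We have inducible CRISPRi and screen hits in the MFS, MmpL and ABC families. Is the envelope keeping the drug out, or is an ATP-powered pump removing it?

Either is possible, and so is a proton-driven pump. A dose of CCCP that works for ethidium can leave another compound unchanged even when genetics implicates a proton-driven family. Substrates may respond differently to the gradient, or your denser, longer incubation may weaken CCCP. The explanation is unsettled, and the evidence is too narrow to say how often this happens. Repeat with matched conditions, but record any null only as "no detectable CCCP effect."

I would keep all three families and proceed this way.

1. Confirm that silencing each hit increases doxycycline sensitivity. Carry along a non-targeting guide and guides against related transporters that were not hits.
2. Induce knockdown for 18–24 hours, then split each culture. Keep half alive and give half an hour-long paraformaldehyde treatment, at 4% for mass spectrometry or 2% for ethidium. This stops transport while retaining gross envelope damage.
3. Verify fixation with ethidium. Only live cells should respond to CCCP, whereas a known wall defect should increase uptake in both halves.
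4. Start with 20 µM doxycycline for four hours, followed by two cold washes. Compute A = pellet signal/(initial medium signal × optical density), with both signals normalized to an internal standard.
5. Compute R = A(depleted)/A(undepleted) within each half, across biological replicates. This is the central comparison. R above one in live cells alone suggests efflux. R above one in both suggests a leakier envelope, possibly with efflux too.
6. Test permeability with calcein AM, which losing a selective pump should leave unchanged.
7. Complement with the guide-resistant gene and its operon partner, and in parallel with a predicted inactive mutant at similar expression. Look for lower accumulation with active protein only. Growth is a poor substitute, since inactive protein can partly rescue it.

Agreement supports efflux without proving direct transport. Overlapping pumps may hide single knockdowns, and you should distrust the fixed samples if their controls fail or if doxycycline uptake or breakdown requires metabolism.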